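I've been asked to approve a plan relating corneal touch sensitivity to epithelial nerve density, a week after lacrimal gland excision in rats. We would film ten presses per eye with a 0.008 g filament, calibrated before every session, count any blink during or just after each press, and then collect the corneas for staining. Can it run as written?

Most people would worry about filament force drifting, but the calibration covers that. My concern is that "during or just after" folds two responses into one number, where a rise in either can erase a fall in the other. Strawberry breeders possibly lose genetic signal this way when a compression tester blends skin and flesh, which some variants affect oppositely.

My two layers are pressure and release. At one week these eyes can blink less under the filament, yet often enough on its removal to outscore sham. That rests on little evidence, but I could end up claiming that corneas with fewer nerves are more sensitive.

I'll have contact and lift-off marked on every video, and compare nerve density with the percentage of presses where closure starts between them. New closures after lift-off get their own column, provisionally within half a second. We'll report pressure, release-only and combined scores for every eye.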